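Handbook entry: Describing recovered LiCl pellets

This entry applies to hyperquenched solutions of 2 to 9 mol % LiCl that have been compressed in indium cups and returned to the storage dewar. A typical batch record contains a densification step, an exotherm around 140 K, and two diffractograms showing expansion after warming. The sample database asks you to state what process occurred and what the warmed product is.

1. Withhold the label initially, because relaxation can reproduce all these signs of polyamorphism.
2. Pressure-anneal the pellet to expose its glass transition.
3. Scan just past the exotherm, anneal at 128 K for 30 minutes, cool, and rescan to compare both states.
4. Prioritize the first scan, since either mechanism can give a large rescan step. A separate transition near 120 K supports polyamorphism. One large, shared transition near 140 K, matching concentrated LiCl, indicates relaxation.
5. Verify with diffraction every 2 K and your own concentration series, because results differ among laboratories.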